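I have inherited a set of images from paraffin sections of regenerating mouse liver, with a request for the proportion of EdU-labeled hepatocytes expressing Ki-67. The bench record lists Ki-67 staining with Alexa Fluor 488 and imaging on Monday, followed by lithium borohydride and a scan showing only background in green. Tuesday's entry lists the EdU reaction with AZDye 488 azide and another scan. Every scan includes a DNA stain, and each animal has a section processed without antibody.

Most people would align the scans, threshold each marker and count the overlap. Before doing that, I want to check whether either green image could contain the other's signal.

The troublesome case is an antibody imaged in green after the click. AZDye 488 attached to EdU stays bright through borohydride in this kind of tissue, so labeled nuclei would appear to express whichever marker came next. But Ki-67 was photographed on Monday, and the azide was not added until Tuesday. Unclicked EdU contributes no green fluorescence, so it cannot have affected the Ki-67 image.

The other direction is covered too. Alexa Fluor 488 on an antibody bleaches well, and Monday's last scan shows that it did. Prior borohydride does not noticeably weaken the click. The ordinary count is therefore right, and I will proceed as follows.

1. I will register Tuesday's images to Monday's on the DNA stain, excluding folds and places where tissue was lost.
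2. I will segment nuclei from that stain and select hepatocytes by the same morphological criteria in every animal.
3. I will measure background-subtracted Ki-67 in Monday's stained image and EdU in Tuesday's, using the same nuclear outlines.
4. I will set the Ki-67 cutoff from the sections without antibody and the EdU cutoff from clearly unlabeled nuclei, then inspect some calls by eye.
5. For each mouse, I will divide double-positive hepatocyte nuclei by all EdU-positive hepatocyte nuclei. Since hepatocytes can be binucleate, I will label this as a fraction of nuclei.
6. I will report both counts, the fraction and the interval between EdU and collection, treating mice as the replicates.

These slides need no restaining or carryover correction. I will state the staining order in the methods and start on the registration.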